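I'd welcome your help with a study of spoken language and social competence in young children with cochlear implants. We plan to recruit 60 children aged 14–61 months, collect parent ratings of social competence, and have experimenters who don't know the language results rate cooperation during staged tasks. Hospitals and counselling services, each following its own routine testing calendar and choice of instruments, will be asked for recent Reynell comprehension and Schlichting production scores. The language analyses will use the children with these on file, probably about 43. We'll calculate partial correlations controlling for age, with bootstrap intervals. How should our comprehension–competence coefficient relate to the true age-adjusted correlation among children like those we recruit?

The dullest step here is requesting the records, so I'll start by asking what it does besides supplying scores. It removes about 17 of the 60 children. If those were mainly children too withdrawn or delayed to be tested, I would lose one end of the distribution and probably weaken the correlation. But availability here depends mainly on each service's calendar and choice of test, which have little to do with how a child's language relates to social competence. The youngest children may lack scores more often, but selection on age is largely handled by adjusting for it, provided the relationship is reasonably similar across ages. Serious bias would require substantial selection on ability or behaviour at a given age, and nothing described suggests that. I would still compare the social ratings of children with and without records, since you will have both.

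The same step also introduces different examiners and a gap between language testing and social assessment. Along with ordinary rating error, that adds noise and pulls a correlation towards zero. As a rough illustration, reliabilities of 0.9 and 0.8 would turn an underlying 0.50 into about 0.42. Recent standardised scores should keep the extra loss from timing small. I would use age-normed scores, so that a child tested a few months earlier isn't counted as less able merely for having been younger.

I therefore expect your coefficient to be a reasonable, approximately unbiased estimate of the age-adjusted correlation between these measures in children like those recruited, with the usual modest attenuation relative to perfectly measured abilities. The missing records mainly cost precision. With 43 children, a moderate correlation will have a 95% interval of roughly ±0.25 to 0.30, so your estimate could easily fall on either side of the true value.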